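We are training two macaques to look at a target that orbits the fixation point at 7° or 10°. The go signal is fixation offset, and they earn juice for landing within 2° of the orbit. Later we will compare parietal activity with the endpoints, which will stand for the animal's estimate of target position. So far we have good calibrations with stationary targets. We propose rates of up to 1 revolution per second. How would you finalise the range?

Each endpoint is produced by a position estimate passing through the machinery that programs saccades. In humans, revolving targets yield saccades that stop short well before attentive tracking fails, and that machinery seems responsible. Your outer target would move at 63°/s, where a human would land about 3° inside the orbit. Your reward window would reject such typical responses.

Base the range on gain, which is amplitude over radius. The human starting curve is gain ≈ 0.39 + 0.56 exp(−0.010v), with v = 2πRf for radius R and rate f. Holding gain at 0.85 means about 20°/s, or 0.45 revolutions per second at 7° and 0.32 at 10°.

Those constants may not transfer to macaques, and even in humans the dependence on linear speed is tentative. Interleave stationary trials with speeds above and below both limits. Loosen the reward window, save every short saccade, and remove the target at movement onset to limit adaptation. Plot each animal's gain against linear speed, check whether the two radii overlap, and put the limits where gain crosses 0.85.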